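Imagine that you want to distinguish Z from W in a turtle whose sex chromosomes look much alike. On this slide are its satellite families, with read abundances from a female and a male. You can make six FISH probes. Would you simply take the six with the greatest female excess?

Remember that a ratio counts copies everywhere, autosomes included, and locates none. It can miss a good marker and crown an autosomal polymorphism, though our knowledge of each mistake barely extends beyond one family in one frog.

So test your leader beside two or three plentiful unbiased families, considering the biggest, in several turtles per sex. Then try abundant biased families, holding on to rare ones with twofold or greater female excess or no male reads, which furnish W-exclusive probes in a fish. Choose the probes whose position or brightness separates Z from W across animals.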